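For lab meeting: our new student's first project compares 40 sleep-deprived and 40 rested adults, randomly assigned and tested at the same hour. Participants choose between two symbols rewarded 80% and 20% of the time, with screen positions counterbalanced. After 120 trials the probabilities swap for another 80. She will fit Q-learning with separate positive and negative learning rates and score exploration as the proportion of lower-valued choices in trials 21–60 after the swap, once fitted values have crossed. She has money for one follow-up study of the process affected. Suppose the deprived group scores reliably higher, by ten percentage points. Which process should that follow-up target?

Let's ask what a participant actually does to earn this score. Random assignment, a common testing hour and counterbalanced positions deal with group composition, time of day and side bias, so we can accept that deprivation changed behaviour. But after the swap, the lower-valued symbol is nearly always the one that was best for 120 trials. Choosing it could mean sampling an alternative, lapsing, or continuing an old habit.

Does waiting for the fitted values to cross protect us? It helps with slow value updating, as do the separate learning rates. However, the model has no term for repeating past choices regardless of value. Someone whose values have reversed but who keeps returning to the old favourite will be scored as exploring, and the fit will absorb that tendency as choice noise or distorted learning rates. The size of the effect is no protection either: ten points over 40 trials is just four extra choices, which one short relapse could supply. Attentional lapses, a very familiar effect of sleep loss, could also produce them.

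Fortunately, these accounts make different predictions in data she will already have. Late in acquisition, say trials 81–120, habit favours the better symbol, so perseveration predicts equal or fewer poor choices in the deprived group. A general increase in random exploration or lapsing predicts more poor choices there too. After the swap, perseveration also predicts runs on the old symbol that survive losses, whereas lapses should be more scattered and often unusually slow.

As it stands, then, the result does not identify a process, and an exploration follow-up runs a serious risk of studying perseveration or inattention under the wrong name. We should hold the money until she has compared the groups before the swap and refitted with choice-history and lapse terms, checking by simulation that these are recoverable. An excess confined to reversal and captured by choice history would send us after perseveration. An excess in both phases would call for a task separating exploration from lapses.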